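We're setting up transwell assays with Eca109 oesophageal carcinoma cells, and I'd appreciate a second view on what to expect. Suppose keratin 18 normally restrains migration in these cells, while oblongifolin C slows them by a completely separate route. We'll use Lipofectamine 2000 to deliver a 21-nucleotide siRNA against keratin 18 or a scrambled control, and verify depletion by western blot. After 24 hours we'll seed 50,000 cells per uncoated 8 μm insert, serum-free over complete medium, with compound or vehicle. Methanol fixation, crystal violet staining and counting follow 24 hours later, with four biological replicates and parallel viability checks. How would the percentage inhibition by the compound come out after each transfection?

Transwell counting was developed for cells that move individually, squeeze through pores and can be counted on the other side. Eca109 cells are epithelial and somewhat cohesive, but they dissociate, attach and cross 8 μm pores towards serum, so they meet those requirements.

The method also assumes that counts stay proportional to motility. If knockdown drove most available cells across well before 24 hours, the vehicle wells would plateau and the compound would look weaker. That needs a large fraction of your 50,000 cells to cross, whereas a carcinoma line like this usually leaves most on top. A glance at the knockdown vehicle membranes for crowding will confirm it.

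Short siRNA protocols also assume that the protein disappears promptly, and keratin filaments are fairly stable. However, migration runs from 24 to 48 hours after transfection, and your blot checks depletion. Partial knockdown would shrink the rise in migration without changing the compound's proportional effect.

I expect about the same percentage inhibition after both transfections, with each calculated against its own vehicle control. Knockdown should raise counts both with and without oblongifolin C. For illustration, scrambled cells might fall from 100 to 50 per field and depleted cells from 160 to 80, giving 50% inhibition in both despite the larger absolute drop.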